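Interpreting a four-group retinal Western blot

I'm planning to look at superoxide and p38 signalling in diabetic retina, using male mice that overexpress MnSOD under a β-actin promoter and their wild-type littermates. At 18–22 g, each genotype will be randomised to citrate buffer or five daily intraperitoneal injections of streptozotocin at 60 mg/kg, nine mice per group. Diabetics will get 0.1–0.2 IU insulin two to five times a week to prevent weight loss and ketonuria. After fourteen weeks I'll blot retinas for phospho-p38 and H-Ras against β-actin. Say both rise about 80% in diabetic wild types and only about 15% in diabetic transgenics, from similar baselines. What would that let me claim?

Let's draw the four groups. With similar baselines, we have a transgene removing about four-fifths of the response to diabetes, and we test that as the genotype-by-diabetes interaction.

Could the transgenics simply be less diabetic? The β-actin promoter should also drive MnSOD in islets, so some protection is conceivable. But assuming a roughly proportional response, we would need to lose most of the excess blood glucose to get from 80% to 15%. Streptozotocin kills β cells mainly through DNA alkylation, which MnSOD doesn't prevent, and five doses of 60 mg/kg are a substantial challenge for males. A rescue that large is unlikely, and we would see it when confirming diabetes and managing insulin.

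We should also ask how much the bands tell us. H-Ras against actin measures abundance, not GTP loading, while phospho-p38 against actin could partly reflect more total p38. That limits our wording without erasing the difference.

So, reporting glucose and insulin records alongside to show comparable diabetes, we can claim that MnSOD overexpression largely blunts the diabetes-induced rise in retinal H-Ras protein and phospho-p38. That supports mitochondrial superoxide contributing upstream of both. It doesn't establish that H-Ras drives p38 or that retinopathy is prevented.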